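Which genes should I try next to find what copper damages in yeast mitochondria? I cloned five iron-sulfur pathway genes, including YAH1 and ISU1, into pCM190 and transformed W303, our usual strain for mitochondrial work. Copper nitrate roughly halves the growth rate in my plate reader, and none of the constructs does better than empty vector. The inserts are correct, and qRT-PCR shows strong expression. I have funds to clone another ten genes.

Before cloning anything, move the plasmids you have into BY4741. That strain is defective in Hap1, a regulator of respiratory genes, and this mild weakness can make protection visible. Extra ferredoxin (Yah1) can roughly double its growth rate in copper while doing nothing detectable for W303. Robust cells may have spare capacity, so ten more genes in W303 could give you ten more uninformative negatives.

1. Transform BY4741 with each construct and empty vector. Leave its antioxidant defenses intact. Losing methionine sulfoxide reductases can erase rescue, and deleting SOD2 can make extra ferredoxin harmful.
2. Grow the cells in yeast nitrogen base with 2% glucose and required supplements, without doxycycline. Cluster assembly is essential on glucose, so respiratory medium is unnecessary.
3. Titrate copper nitrate on the vector control, starting around 0.6–1.1 mM, until growth is clearly slowed but continues.
4. Dilute exponential cultures to OD600 0.1 and follow growth at 30°C with and without copper, in at least three independent experiments.
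5. Calculate growth rate as ln(2)/doubling time. Report each gain over empty vector, and also that gain divided by fold overexpression from qRT-PCR.
6. Retest hits with HAP1 restored. Losing rescue shows background dependence and does not disqualify a hit.
7. Test for damage, because neighbors such as Isu1 can help without being targets. Preload cells with iron-55, remove the label, incubate with or without copper, and count the label in immunoprecipitated protein, checking recovery.
8. Confirm that overexpression restores an essential downstream function, such as Rli1-dependent ribosomal subunit export.

If you must keep W303, or want to check an important negative, test partial loss-of-function alleles at a dose that barely inhibits the wild type. Weakened ferredoxin sensitizes even W303.

The evidence for the host effect is thin, covering one protein and one metal, so run your W303 transformants alongside to check it.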